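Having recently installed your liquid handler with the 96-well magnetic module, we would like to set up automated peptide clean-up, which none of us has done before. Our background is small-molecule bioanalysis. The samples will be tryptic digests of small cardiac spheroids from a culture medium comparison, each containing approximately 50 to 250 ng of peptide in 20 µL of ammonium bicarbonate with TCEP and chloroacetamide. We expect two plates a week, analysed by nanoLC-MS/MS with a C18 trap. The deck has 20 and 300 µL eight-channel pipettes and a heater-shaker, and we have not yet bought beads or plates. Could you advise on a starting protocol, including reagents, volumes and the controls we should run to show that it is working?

For these samples, I would automate acidification and let your C18 trap do the clean-up. Ammonium bicarbonate, TCEP and chloroacetamide wash through to waste, whereas beads risk losses at 50 to 250 ng.

- Buy low-bind polypropylene PCR plates, pierceable seals, LC-MS grade TFA and dodecyl maltoside (DDM), which limits adsorption.
- Add 5 µL of 2.5% TFA containing 0.075% DDM and standard peptides. Mix, let the fizzing subside and confirm pH 3 or below in a spare well.
- Seal, centrifuge and inject, washing the trap with about ten volumes of loading solvent.

Rinse spheroids well before lysis, as medium proteins could bias your comparison.

If detergent or polymer, such as Pluronic, appears, use SP2 on the magnet. Concentrate digests to about 5 µL, add 2 µL of washed Sera-Mag carboxylate beads at 10 µg/µL, then 150 µL of acetonitrile. Mix for five minutes, magnetise, wash twice with 150 µL of acetonitrile and elute in 20 µL of 2% acetonitrile. Transfer off the beads and acidify. Pre-wet tips to prevent dripping.

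To offset SP2 losses, try 0.01 to 0.1% mixed-length polyethylene glycol (PEG 200 to 8000) in the concentrated digest before adding beads. Although normally a contaminant, it probably limits adsorption. Pilot it against PEG-free wells, keep the trap and monitor PEG background, as long-term instrument effects are uncertain.

Validate either route using pooled digest at 50 and 250 ng, with six replicates against manually acidified aliquots. Aim for at least 80% relative recovery and median peptide CVs below 20%. On each plate, randomise samples and include process blanks and a pooled QC every twelve injections.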